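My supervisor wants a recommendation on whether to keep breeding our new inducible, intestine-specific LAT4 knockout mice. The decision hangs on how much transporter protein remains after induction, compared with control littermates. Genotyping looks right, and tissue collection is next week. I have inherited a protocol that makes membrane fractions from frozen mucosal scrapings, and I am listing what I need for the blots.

A band reflects what the mouse made minus what was destroyed during preparation. Scrapings can lose LAT4 to proteolysis, so even controls might look like knockouts. I need clean, unbroken villi before lysing anything. Working on ice with inhibitors, I'll wipe away mucus, wash three times in calcium- and magnesium-free PBS, and allow 30 minutes of rotation in 2 mM EDTA. Then I'll invert in fresh PBS and spin down the released villi. The evidence comes from one laboratory, so I want a convincing full-length control band before judging the line.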